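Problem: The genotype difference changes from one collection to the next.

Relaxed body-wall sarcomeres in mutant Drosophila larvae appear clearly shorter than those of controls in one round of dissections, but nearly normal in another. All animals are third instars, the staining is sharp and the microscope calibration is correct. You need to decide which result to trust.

Restrict both genotypes to one muscle, such as VL3, within a single preset band of attachment-to-attachment lengths. Try 400–500 µm, adjusted to where the groups overlap, then compare per-larva averages. Staging alone is insufficient because sarcomeres lengthen with body size during the third instar, so unmatched means shift with the larvae you happen to pick. This trend is not consistent across laboratories, so check it by plotting sarcomere against fibre length. Also replace any Tubby (TM6B) controls, whose sarcomeres are shortened, and assess crawling, since muscles that contract less can have longer sarcomeres.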